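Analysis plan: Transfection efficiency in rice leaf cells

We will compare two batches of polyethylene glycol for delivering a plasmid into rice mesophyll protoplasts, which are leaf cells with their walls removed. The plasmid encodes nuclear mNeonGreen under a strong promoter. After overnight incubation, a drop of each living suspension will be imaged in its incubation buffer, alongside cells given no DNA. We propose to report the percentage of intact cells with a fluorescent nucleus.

The cells will be alive and in buffer when they are imaged, and that determines how their fluorescence can be read. Nuclear mNeonGreen is barely detectable in rice leaf blade mesophyll that has been fixed with formaldehyde and made transparent with the clearing solution ClearSee. Neither scraping the leaf nor fixing it overnight adequately preserves the signal, so dark nuclei in such material can belong to expressing cells. Whatever the chemistry behind that loss, these protoplasts meet neither fixative nor clearing solution. They also have no leaf surface above them to scatter light.

The ordinary count therefore applies. We will acquire all fields with the same settings and set the detection threshold from the cells given no DNA. Intact protoplasts will be identified in bright field and scored as positive when their nuclear signal exceeds that threshold. Efficiency will be 100 times the number of positive cells divided by the number of intact cells, calculated separately for each independent transfection. We will use these percentages directly to choose between the two batches.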